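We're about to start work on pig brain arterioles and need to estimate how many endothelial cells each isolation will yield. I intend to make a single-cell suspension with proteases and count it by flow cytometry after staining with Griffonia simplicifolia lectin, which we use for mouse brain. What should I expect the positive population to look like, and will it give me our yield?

Don't count on that population being endothelial. In rat brain arterioles dissociated with Liberase TM and trypsin and stained with EDTA present, this lectin labels smooth muscle, roughly half the live cells, and misses endothelium. Findings vary among labs, and in pig this is a risk to check.

Co-stain an aliquot with a pig-reactive anti-CD31, gating live singlets and excluding CD11b-positive cells. Lectin-positive cells lacking both markers are probably smooth muscle, pending smooth muscle actin staining. Calculate your endothelial yield from the CD31-positive count.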